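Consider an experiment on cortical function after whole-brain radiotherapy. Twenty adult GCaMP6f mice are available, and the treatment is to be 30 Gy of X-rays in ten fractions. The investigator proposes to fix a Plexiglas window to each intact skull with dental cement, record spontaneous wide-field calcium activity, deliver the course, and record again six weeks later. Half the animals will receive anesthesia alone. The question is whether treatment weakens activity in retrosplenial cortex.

The order must change. Such a course can degrade an implanted window's optics, and the resulting blur and background resemble weakened activity. Neither baselines nor shams control for this, since both involve unexposed windows. Randomize the mice, complete radiation or sham anesthesia, and only then implant both groups. Give up the pretreatment recording and compare treated mice with the unirradiated cohort at matched animal and window ages. Evidence for the damage is thin, so anyone who needs a baseline should first verify in living mice that exposed and sham windows stay equally clear throughout follow-up.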